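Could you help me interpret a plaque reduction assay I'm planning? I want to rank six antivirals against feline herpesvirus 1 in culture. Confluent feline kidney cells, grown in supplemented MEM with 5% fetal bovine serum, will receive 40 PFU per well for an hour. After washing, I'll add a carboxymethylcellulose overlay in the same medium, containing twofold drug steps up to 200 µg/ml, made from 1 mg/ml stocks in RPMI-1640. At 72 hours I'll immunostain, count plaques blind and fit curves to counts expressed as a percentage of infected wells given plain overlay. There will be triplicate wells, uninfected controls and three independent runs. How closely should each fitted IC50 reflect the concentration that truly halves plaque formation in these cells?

The fitted IC50 will track the true value if the drug is the only consequential difference between treated and control wells, and if plaques are scored consistently.

One other difference is the stock solvent. At 200 µg/ml, RPMI makes up 20% of the overlay, whereas the control contains none. Unless compensated, this lowers serum from 5% to 4%, thins the carboxymethylcellulose by a fifth and shifts calcium and amino acid levels modestly. To distort an IC50 appreciably, these changes would have to alter plaque numbers by tens of percent near the curve's midpoint. That is unlikely, because adsorption is complete before the overlay is added, both media support the cells, and standard RPMI contains no thymidine to compete with nucleoside analogues. The mismatch also halves at each step, reaching 2.5% at 25 µg/ml. A 20% RPMI control would be an easy check for the weakest drugs.

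A second consideration is that immunostaining reveals very small foci. A drug that slows spread can shrink plaques well before it removes them, so an IC50 based on number may exceed one based on area. Since plaque formation is the stated endpoint, this is not an error, provided that a fixed minimum focus size separates plaques from single infected cells.

Toxicity could also remove plaques at the highest doses, but it would matter only if cell damage overlapped the inhibitory range. Confluent monolayers are fairly tolerant, and drug-treated uninfected wells would reveal gross damage.

Each fitted IC50 should therefore be a sound estimate for these cells and conditions, roughly within twofold, provided that the dilutions bracket 50% inhibition in an intact monolayer. Drugs differing severalfold should rank reliably, while those within about twofold may be indistinguishable. Any drug that fails to halve the count should be reported as having an IC50 above 200 µg/ml, without extrapolation.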